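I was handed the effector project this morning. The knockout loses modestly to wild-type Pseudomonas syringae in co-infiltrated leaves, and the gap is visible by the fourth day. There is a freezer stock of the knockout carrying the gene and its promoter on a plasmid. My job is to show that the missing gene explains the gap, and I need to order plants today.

My instinct is to repeat the four-day harvest, but a working plasmid can show nothing then, and little even after a week. I need enough plants to get well into the plateau. I'll sample days 4, 7 and 14, committing now to the last as decisive. That schedule rests on few genes, so I'll check it against our wild-type growth curve.

Each time, I'll compare knockout and plasmid strain on their log ratios to wild type, corrected for the inoculum. Late improvement counts only if the plain knockout still trails.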